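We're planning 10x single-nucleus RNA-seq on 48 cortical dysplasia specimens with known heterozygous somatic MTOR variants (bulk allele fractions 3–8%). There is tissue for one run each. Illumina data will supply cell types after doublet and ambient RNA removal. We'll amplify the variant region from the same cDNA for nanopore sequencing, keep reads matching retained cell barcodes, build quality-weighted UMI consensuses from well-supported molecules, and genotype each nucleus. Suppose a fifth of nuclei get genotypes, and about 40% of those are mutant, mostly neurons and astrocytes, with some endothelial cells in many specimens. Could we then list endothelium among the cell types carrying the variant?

Endothelium would be a surprising carrier. Neurons and astrocytes share neuroectodermal progenitors, whereas brain endothelium is mesodermal, so a shared variant must have arisen before those lineages separated. That is possible at these allele fractions, but I would want strong evidence before accepting it in many specimens.

Well-supported UMI consensuses should remove most random nanopore errors, and doublet filtering should catch most neuron-endothelial pairs. Ambient correction is different, because it adjusts the Illumina count matrix and removes nothing from the cDNA. A mutant transcript released by a neuron and captured with an endothelial nucleus has a retained barcode and a real UMI, and yields an excellent consensus. With only a fifth of nuclei genotyped, most calls probably rest on one or two molecules, so one stray transcript can decide them. Endothelial nuclei contain relatively little RNA, making them especially vulnerable, and the same leakage would recur across specimens.

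The overall numbers also trouble me. Heterozygous allele fractions of 3–8% imply that 6–16% of cells carry the variant, and sampling a single transcript would reveal only about half of those. Getting 40% requires strong enrichment, perhaps from higher MTOR expression in mutant cells or rules that call mutants more readily than wild types. If mutant cells do contribute disproportionate RNA, the ambient pool will be rich in the variant too. Some mutant endothelial calls are then just what I would expect even if every endothelial cell were wild type.

I would not list endothelium on this result, since the risk that those calls are borrowed RNA is high. With one run per specimen, I would keep the nanopore reads from empty-droplet barcodes and test whether endothelial mutant calls exceed what each specimen's ambient allele fraction and endothelial contamination predict. I would also reserve a few sections or leftover nuclei, so that any excess can be confirmed in DNA from isolated endothelium before it is named as a carrier.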